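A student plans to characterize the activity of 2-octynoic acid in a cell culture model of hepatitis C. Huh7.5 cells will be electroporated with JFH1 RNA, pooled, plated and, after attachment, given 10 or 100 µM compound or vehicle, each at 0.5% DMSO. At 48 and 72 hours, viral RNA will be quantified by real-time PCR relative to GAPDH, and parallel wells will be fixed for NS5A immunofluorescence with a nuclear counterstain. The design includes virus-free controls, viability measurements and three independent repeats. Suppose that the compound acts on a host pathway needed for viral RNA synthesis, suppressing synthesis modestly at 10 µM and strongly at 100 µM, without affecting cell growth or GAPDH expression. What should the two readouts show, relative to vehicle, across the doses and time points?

What separates a treated well from a vehicle well here? Both come from one electroporated pool, contain the same DMSO and, by assumption, share growth and GAPDH expression. I could worry that electroporation stresses cells and bypasses entry, making the effect peculiar to this delivery. But dosing follows attachment, the stress is shared, and the target supports RNA synthesis, which is required however the genome arrives. Stress would have to create the dependence on that pathway, and nothing suggests it does.

Leftover input RNA deserves more thought, because PCR detects it and an additive background does not cancel in a ratio. If it made up 10% of the vehicle signal, a true 95% suppression would read as about 85%. To erase the effect, it would have to dominate that signal. JFH1 replicates vigorously in Huh7.5 cells while input decays over two to three days, so I expect some compression, mainly at 48 hours and the high dose, with the ranking preserved. A polymerase-defective genome would measure that floor.

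I therefore expect both readouts to fall with dose. Viral RNA relative to GAPDH should be modestly below vehicle at 10 µM and far below it at 100 µM. NS5A staining should be somewhat dimmer at 10 µM, with much weaker staining and fewer positive cells at 100 µM. The differences should be visible at 48 hours and similar or larger at 72, although the fold changes need not match between assays. Nuclear counts and viability should be comparable across doses, and virus-free wells should show only background.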